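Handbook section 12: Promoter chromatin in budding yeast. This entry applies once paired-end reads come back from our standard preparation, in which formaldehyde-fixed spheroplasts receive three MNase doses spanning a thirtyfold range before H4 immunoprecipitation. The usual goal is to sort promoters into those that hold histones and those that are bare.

1. Retain short inserts during alignment. Even the gentlest dose cuts fragile nucleosomes below normal length, so standard profiles show false vacancies.
2. Separate fragments under 140 bp from those of 140–200 bp, checking that the boundary sits just below the mononucleosome peak. Combined, the abundant long fragments bury the short ones.
3. Convert each class, at each dose, to counts per million of its own total. This makes the scarce class visible.
4. Call candidates from the gentlest dose's short fragments, where these particles show best. Call ordinary nucleosomes from the long class across doses.
5. Keep candidates with at least five fragments that either avoid ordinary nucleosomes or show fourfold short-over-long enrichment at that dose. Others may be breakdown debris.
6. Fit log2(short signal + pseudocount) against log2(dose), and GC-correct the slopes with LOESS (span 0.1). Steep declines indicate instability.
7. Label promoters with a steeply declining candidate within 200 bp upstream. As a check, their short-fragment peak should fill the mononucleosomal trough at the gentlest dose only.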